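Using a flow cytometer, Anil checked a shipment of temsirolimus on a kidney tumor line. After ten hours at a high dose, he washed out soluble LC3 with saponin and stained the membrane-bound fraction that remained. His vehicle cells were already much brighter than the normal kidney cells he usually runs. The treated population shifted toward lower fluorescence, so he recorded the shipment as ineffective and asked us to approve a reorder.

Dimmer cells may mean that the drug works. With high basal autophagic flux, mTOR inhibition can accelerate autophagosome clearance enough to deplete membrane-bound LC3, whichever instrument measures it. Evidence for this is narrow, so Anil should establish the direction with trusted drug under identical conditions before setting a pass rule. He should run vehicle and both batches with and without chloroquine, gating on viable cells. If both batches lower fluorescence similarly, chloroquine raises the baseline and prevents the fall, and drug alone removes phospho-S6, the shipment is active.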